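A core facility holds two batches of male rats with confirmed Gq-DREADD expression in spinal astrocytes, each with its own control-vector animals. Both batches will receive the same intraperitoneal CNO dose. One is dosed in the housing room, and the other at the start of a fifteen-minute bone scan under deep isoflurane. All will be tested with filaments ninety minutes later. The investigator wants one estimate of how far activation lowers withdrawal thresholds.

Each threshold reflects what happened as activation began. With touch and movement, nociceptive synapses appear to strengthen, and without them, to weaken. The scanned rats should therefore remain near baseline despite waking before testing.

Let D be the awake-dosed effect and f the fraction scanned. The pooled effect is then roughly (1 − f) × D, so equal batches would lose about half.

Move the scan to an earlier day and dose everyone awake and free to move. Estimate D as the mean DREADD change from baseline minus the mean control change. Evidence is limited, so check any scanned batch separately.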